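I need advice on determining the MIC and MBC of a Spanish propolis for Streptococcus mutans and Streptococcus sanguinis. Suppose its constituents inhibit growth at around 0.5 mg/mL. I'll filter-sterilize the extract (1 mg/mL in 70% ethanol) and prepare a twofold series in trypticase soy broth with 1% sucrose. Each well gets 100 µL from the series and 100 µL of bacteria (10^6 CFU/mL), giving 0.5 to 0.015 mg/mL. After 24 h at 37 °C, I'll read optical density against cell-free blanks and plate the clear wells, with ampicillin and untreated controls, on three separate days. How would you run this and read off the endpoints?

Let's put the two concentrations side by side. To reach 0.5 mg/mL, we mix undiluted stock with an equal volume of bacteria, leaving 35% ethanol. At 0.25, 0.125 and 0.0625 mg/mL, we have 17.5%, 8.8% and 4.4%. Streptococci stop growing at roughly 6–10% ethanol, and a day at around 15–20% is likely lethal. We would therefore read an MIC near 0.125 mg/mL and an MBC around 0.25–0.5 mg/mL even without propolis. Neither planned control would expose that.

Sucrose adds a smaller problem, because it promotes adherent glucan films that can hide survivors from sampling. We can use glucose instead.

As written, we would be measuring ethanol endpoints, so we need a stronger stock. We can dry the extract and redissolve it at about 200 mg/mL in ethanol or DMSO, solubility permitting, then test from 2 mg/mL downwards with 1% solvent throughout. We add a matched solvent control for each species and keep blanks at every concentration, since propolis clouds broth. Provided the solvent controls grow normally, the MIC is the lowest concentration without growth, expected near 0.5 mg/mL. The MBC is the lowest giving 99.9% killing, meaning at most 50 colonies per 100 µL plated from our starting 5 × 10^5 CFU/mL.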